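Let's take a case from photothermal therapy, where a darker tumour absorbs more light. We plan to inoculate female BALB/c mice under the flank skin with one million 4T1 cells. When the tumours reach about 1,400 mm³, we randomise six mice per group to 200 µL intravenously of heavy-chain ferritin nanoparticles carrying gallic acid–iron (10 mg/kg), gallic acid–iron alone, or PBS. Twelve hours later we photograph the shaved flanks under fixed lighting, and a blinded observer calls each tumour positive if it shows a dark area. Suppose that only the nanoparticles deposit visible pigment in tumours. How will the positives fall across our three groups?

Gallic acid–iron is a blue-black complex, and heavy-chain ferritin helps carry it into tumours, where enough of it can show through the skin. Our photograph, however, records darkness from any source, so we must ask what an untreated tumour looks like. At 1,400 mm³, roughly 14 mm across, fast-growing 4T1 tumours have usually outstripped their blood supply and commonly show necrosis, bleeding and dark scabs. Any of these counts as a dark area. Randomisation spreads them among the groups, and blinding cannot tell our observer which patches are pigment.

We should therefore expect positives in all three groups, including PBS. The nanoparticle group may reach six of six, but several mice in each control group, possibly most, will probably be positive too, leaving little room to detect a difference.

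To see the deposition, we should inject at roughly 100–200 mm³, while the skin is intact, and measure darkening against each tumour's own pre-injection photograph. That also spares the mice a tumour burden close to usual humane limits.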